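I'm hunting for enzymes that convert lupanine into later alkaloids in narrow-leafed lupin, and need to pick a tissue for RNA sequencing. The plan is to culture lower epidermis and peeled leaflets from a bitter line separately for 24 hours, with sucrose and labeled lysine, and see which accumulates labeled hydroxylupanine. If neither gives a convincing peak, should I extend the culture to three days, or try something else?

Extending the culture assumes that each piece remains a fair sample of the leaf it came from. Separated tissues can lose their normal contents or functions, and once that happens, extra time offers little prospect of a better signal.

In your plant, epidermis kept in medium is almost emptied of alkaloids within six hours. That includes the lupanine your enzymes would act on. We can't yet say whether the cells die, consume it or release it. A faint peak eventually appearing in the leaflets could send you off sequencing them, when the epidermis never had a fair test.

Switch to whole detached leaves, supplied continuously with 5 mM labeled lysine through the cut petiole. Take the epidermis off only at sampling, and freeze both fractions immediately. Collect at least three leaves at 0, 6, 10, 18 and 24 hours, and add some later harvests. Downstream alkaloids are only faintly labeled after a day even in whole leaves, so longer feeding is worth trying, though it may not suffice. Follow both abundance and percent labeling to see where the product first rises, and measure labeled lysine to check supply. Since an early rise could still reflect import, seek agreement from mass spectrometry imaging before you commit to sequencing.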